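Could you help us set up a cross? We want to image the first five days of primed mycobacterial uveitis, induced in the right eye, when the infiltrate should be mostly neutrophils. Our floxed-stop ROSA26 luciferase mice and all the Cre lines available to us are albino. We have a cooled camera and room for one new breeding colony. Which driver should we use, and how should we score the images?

Absorption by eye pigment is the usual concern, but your albino stocks take care of that.

More important is that you will view a small target amid other tissue that could express the reporter. In that arrangement, detection depends on how far the target stands above its surroundings, which cell abundance predicts poorly.

Your infiltrate points to the neutrophil driver S100A8-Cre. Yet that line gives no dependable difference between eyes in live mice, possibly because its glowing skin obscures them. You could score a badly inflamed eye as quiet.

Cross to LysM-Cre, which gives usable contrast, peaking around day 2. Image ten minutes after luciferin, with pupils dilated and ears and snout shielded, and average three or four exposures, starting at three minutes each. Since background shifts between sessions, score each as (right eye flux − left eye flux) / head-fur flux. Pilot this against baseline, shams and flow cytometry, using the cytometry also to establish how many of the myeloid cells are neutrophils.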